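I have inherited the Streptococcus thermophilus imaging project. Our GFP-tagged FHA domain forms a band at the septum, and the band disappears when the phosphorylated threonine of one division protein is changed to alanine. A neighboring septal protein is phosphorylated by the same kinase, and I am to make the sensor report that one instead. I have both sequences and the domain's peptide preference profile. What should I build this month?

Exchanging motifs, even with the preferred pThr+3 residue, may neither release the old target nor capture the new one, because whole proteins can offer additional contacts. I'll use that swap only diagnostically, confirming phosphorylation. My priority is modeling the domain against both complete phosphoproteins to find target-specific contacts outside the peptide. I'll mutate those in substrate, sensor and both, then measure septal signal, checking phosphorylation, sensor abundance and aggregation. The original might also supply most of the accessible phosphothreonine, which I'll suspect if domains with different preferences all follow it. Retargeting remains unproven.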